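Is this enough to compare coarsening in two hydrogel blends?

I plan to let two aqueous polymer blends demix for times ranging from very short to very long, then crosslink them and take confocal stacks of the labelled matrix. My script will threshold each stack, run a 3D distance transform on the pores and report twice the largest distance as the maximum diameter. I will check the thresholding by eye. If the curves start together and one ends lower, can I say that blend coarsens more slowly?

Best answer: Look inside the pores before you say so. Long separation can leave matrix droplets trapped there, sometimes in only one formulation. The transform stops at the nearest matrix, so a central droplet of diameter d makes a spherical pore of diameter D read (D − d)/2. A speck can halve your answer, and your thresholding will pass inspection because the speck really is matrix. If only the lagging blend has droplets, they probably account for the lag.

Page through the coarsest stacks of both blends, following each island through adjacent slices to rule out struts. Where you find droplets, measure those pores by hand from wall to wall, ignoring the droplets. Flag these noisier values as estimates, and measure droplet-free stacks the same way as a control.

You could also try reassigning fully enclosed 3D islands to pore space in a copy of every mask and rerunning. Compare that with the hand measurements, since droplets cut by the stack edge stay unfilled.

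If both blends are free of islands, use your curves. Otherwise, remeasure before calling either blend slower.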